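Measures that turn something off often only turn it down, and a responsive system can make the remainder conspicuous.

In cultured cells, pore mutations in ORAI channels seem to abolish calcium entry, yet stimulated cells go on showing calcium oscillations. Entry below the detection limit probably suffices to recharge them. Deleting all three channel types reveals how much the oscillations depend on these channels.

In deuterium magnetic resonance imaging, signals are so weak that even unlit room lighting can add troublesome noise, probably from drivers that remain energised. Comparing lights on with lights off then makes the lighting seem innocent, since the noise occurs in both.

These unrelated systems share a comparison whose "off" arm is partly on.

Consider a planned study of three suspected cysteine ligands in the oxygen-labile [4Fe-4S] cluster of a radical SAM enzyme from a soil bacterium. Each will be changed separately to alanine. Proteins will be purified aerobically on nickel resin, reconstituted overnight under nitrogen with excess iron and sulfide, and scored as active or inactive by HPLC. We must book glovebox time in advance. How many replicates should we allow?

Replication depends on effect size, and this scoring presumes that a partial disruption gives a total loss. Where conditions favour what survives, the contrast narrows. A site with two ligands left resembles the mutant pore or the unlit lamp, and reconstitution may bring it back into service. Sparse measurements could then score real ligands as dispensable.

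Many iron-sulfur enzymes do fail after one substitution, so this needs a pilot. However, one sulfur insertase keeps about two-thirds activity and almost all its absorbance, probably through cluster refilling, so singles cannot be presumed negative. Use the pilot's scatter to allow enough replicates to resolve a 30% decrease, and report rates. Repetition cannot supply a true zero, so also book time for the doubles, the triple and their folding checks. Schedule spectra immediately after purification, with equal air exposure, and again after reconstitution and desalting, to see whether that step conceals a defect.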